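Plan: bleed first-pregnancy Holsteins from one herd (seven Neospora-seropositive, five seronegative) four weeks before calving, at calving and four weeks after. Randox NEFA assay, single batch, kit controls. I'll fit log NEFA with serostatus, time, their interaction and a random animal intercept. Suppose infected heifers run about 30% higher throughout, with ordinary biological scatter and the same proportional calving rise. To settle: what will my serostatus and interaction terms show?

The serostatus term should come out at around +0.26 on the natural log scale, with a wide confidence interval that may well include zero. The interaction should be near zero and nonsignificant, and time will show a strong calving rise.

A constant 30% excess becomes a constant offset after logging, since ln(1.3) is 0.26. The same proportional rise therefore gives parallel profiles, even though the gap in mmol/L is widest at calving. Use sum-to-zero coding for time so that serostatus represents the average difference over all three bleeds.

Precision for that difference depends on having seven and five animals. If each heifer's mean log NEFA scatters with an SD of roughly 0.25, the standard error is about 0.15, giving roughly a one-in-three chance of p < 0.05. Report the back-transformed ratio with its interval.

Could one odd heifer create an interaction in so small a study? One that runs high throughout is absorbed by her random intercept and leaves the time courses parallel. She would need an extreme value at a particular bleed, and even a doubling shifts a five-animal mean by only 0.14 log units while also increasing the residual error. With ordinary scatter, a false interaction remains about the usual one-in-twenty risk.

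Keep the model as planned, and expect two roughly parallel curves peaking at calving, with the seropositive one higher.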